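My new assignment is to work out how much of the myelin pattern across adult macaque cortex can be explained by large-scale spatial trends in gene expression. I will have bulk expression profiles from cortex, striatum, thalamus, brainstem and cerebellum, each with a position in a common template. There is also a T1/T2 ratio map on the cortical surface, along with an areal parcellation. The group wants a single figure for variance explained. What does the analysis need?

The noncortical samples have coordinates, so they could help define the gradients even though my target is cortical. My reflex would be to delete them as too different from cortex. But I will be using partial least squares (PLS) to find gene combinations that covary with position, and its gene weights depend on the samples supplied. Deleting those rows would alter the gradients inside cortex too.

In the adult human Allen atlas, that deletion has a cost. Gradients fitted on the whole brain explain cortical myelination, aerobic glycolysis and the first principal component of expression better than gradients fitted on cortex alone. There I would keep everything by default. The advantage isn't established in macaques, so here I need to try both.

1. I will prepare two sample sets with identical processing, one containing all structures and one containing only cortex.
2. I will fit three PLS components to each, with expression as the predictors and x, y and z as the responses. The myelin map plays no part yet.
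3. I will compute each sample's expression score on each component. For the whole-brain model, I will set the noncortical samples aside only after this step.
4. I will interpolate both sets of cortical scores onto the surface in the same way.
5. I will average the scores and the T1/T2 ratio within the same parcels.
6. For each model, I will regress the ratio on its three gradients together, and then compare the variance explained.

If the whole-brain version wins, it will be tempting to say that cortex lies along brain-wide developmental axes. That is possible, but extra samples and stronger contrasts in tissue composition might also steady the weights, so a win would not demonstrate that origin.

I will give the group the figure from whichever fit explains more of macaque myelination, with the other beside it.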